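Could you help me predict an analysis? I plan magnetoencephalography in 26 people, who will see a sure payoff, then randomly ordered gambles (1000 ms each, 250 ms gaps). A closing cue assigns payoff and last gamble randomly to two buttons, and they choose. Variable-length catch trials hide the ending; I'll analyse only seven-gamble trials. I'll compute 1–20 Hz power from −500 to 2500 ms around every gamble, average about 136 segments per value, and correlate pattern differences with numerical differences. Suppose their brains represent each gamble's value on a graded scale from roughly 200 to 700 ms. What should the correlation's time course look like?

Gambles arrive every 1250 ms, so each segment also contains the next gamble's value response, at about 1450–1950 ms. With independent random ordering, however, every current value is followed by much the same mixture. Averaging 136 segments leaves an imbalance of roughly 1/√136, or 9% of the spread of values, with no systematic relation to the current value. Neighbours therefore add noise without producing a consistent second peak.

The button press could contribute strong power changes, but it follows only one gamble in seven, roughly 19 segments per value, and comes well after that gamble's 200–700 ms window. The random assignment prevents preparation of a particular button beforehand and balances the buttons across values, while catch trials limit anticipation of the ending. Value-dependent response times could leave a small late trace, but diluted sevenfold and arriving after the cue, it cannot plausibly explain the main effect.

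Temporal resolution matters more to the shape. A three-cycle estimate spans about 150 ms at 20 Hz, 300 ms at 10 Hz and 1 s at 3 Hz, against a representation lasting 500 ms. Such windows extend in both directions, so theta and alpha contributions would spread each edge by roughly 150–300 ms, and delta contributions by more. At 1 Hz, three cycles would fill the entire segment, so that frequency carries little timing information. This blurring broadens the effect while leaving its centre approximately in place.

The correlation should therefore form a single positive hump, near zero in the early baseline, strongest over roughly 200–700 ms with a peak around 400–500 ms, and fading by about 1000 ms. It should then remain near zero through the following gamble. Its shoulders will depend on the spectral window, and any slight rise at or before onset should be read as smoothing.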